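**Heat a messy DOTA-p-nitrophenyl ester coupling before purifying it**

Coupling DOTA-p-nitrophenyl ester to a small-molecule secondary amine can leave a complex mixture even after the amine is consumed. Bench experience is that the side products include the desired conjugate with one to three extra p-nitrophenyl groups on the chelator, and that heating clears them. Purifying immediately discards this material, and abandoning the reaction mistakes a workable coupling for a failure.

If your ligand tolerates warm base, your best bet is to heat first. Expect final yields of roughly one-third to three-quarters. This route is workable, but it is not shown to beat immediate purification, and the adducts' share of the mixture is uncertain.

The adducts likely revert to product by losing their p-nitrophenyl groups, which are presumably attached as esters. Heat may simply speed hydrolysis by base and trace water, and some adduct may go to other products. How the adducts form is unknown.

1. Couple in dry DMF with DIPEA at room temperature until the amine is consumed, about 48 hours.
2. Search the LC-MS data for M = amine + 386.18 + 121.02n, where n = 0 is product and n = 1–3 are adducts. Purify directly if adducts are absent.
3. Before concentrating or acidifying, stir at 70 °C for 3 hours. These are working conditions rather than an optimum.
4. Repeat the LC-MS, looking for product growth as well as adduct loss. If adducts persist, first try longer heating or a little water on an aliquot.
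5. Cool, remove the solvent and purify by C18 HPLC in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm.

If your scaffold is new or its stability is uncertain, first hold one aliquot at room temperature and another at 70 °C for 3 hours, each with an internal standard. Heat the batch if product rises more in the hot aliquot, and otherwise keep it at room temperature.

The usual NHS ester can fail on piperazines, whereas you can expect the p-nitrophenyl ester to couple. This may not be a like-for-like comparison, so solvent, base, time or reagent excess could also be responsible. Keep the NHS ester wherever it already works.

Clearing the adducts with heat works for sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers in DMF with DIPEA. Check before relying on it with primary amines, other scaffolds, solvents or bases. Do not heat antibodies or other heat-sensitive ligands this way.

By default, with a heat-tolerant ligand, look for the adduct masses once the amine is gone, clear them at 70 °C for 3 hours, and then purify.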